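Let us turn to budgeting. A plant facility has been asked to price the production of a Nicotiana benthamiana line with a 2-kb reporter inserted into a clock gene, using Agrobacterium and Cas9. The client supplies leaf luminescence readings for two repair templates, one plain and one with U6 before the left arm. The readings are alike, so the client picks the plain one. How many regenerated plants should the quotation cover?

Hold the quotation, because the number depends on a donor choice that is unfinished. U6 can be useless on the left yet raise knock-in severalfold from outside the right arm, reading backward. The plain donor may deliver nothing. Build the reverse version and compare all three in at least three independent infiltrations, since we cannot yet say that the right end wins everywhere. Then budget ln(0.05)/ln(1−p) plants with the best donor for a 95% chance of success. An assumed stable frequency p of 1% means about 300 plants, whereas 3% means about 100.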